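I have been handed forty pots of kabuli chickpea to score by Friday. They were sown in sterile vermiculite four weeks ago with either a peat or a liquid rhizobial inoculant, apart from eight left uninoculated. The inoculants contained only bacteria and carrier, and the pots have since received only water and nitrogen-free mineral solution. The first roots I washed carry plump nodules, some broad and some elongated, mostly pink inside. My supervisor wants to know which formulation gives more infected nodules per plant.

A pink centre indicates infection only when nothing else on the root is making pink, nodule-like structures. Chickpeas given a cytokinin, such as roughly 5 to 10 micromolar benzylaminopurine, can form pseudonodules that turn pink by three to four weeks and have peripheral vascular bundles, all without rhizobia. The evidence for that is limited, but with such plants I would score infected cells in stained sections, including sections of the pink structures.

Does that apply here? The species and age fit, but these pots received only bacteria, carrier, minerals and water. Nobody applied a cytokinin, so the cause is absent. A few broad nodules do not change that, because shape is only a hint. Ordinary colour scoring is appropriate, and I have no reason to book the vibratome.

1. I will have the pots coded so that I cannot tell which formulation I am scoring.
2. I will wash each root system over a sieve to catch detached nodules and keep it damp until I reach it.
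3. I will count every nodule and halve it with a razor while it is fresh, treating a lobed nodule with one attachment as one nodule.
4. I will score pink or red interiors as infected, and list white, green and decayed nodules separately, since young or ageing nodules may lack the colour.
5. After decoding, I will check the uninoculated plants. They should have no nodules, and any I find would make me investigate stray rhizobia.
6. I will compare pink nodules per plant between formulations, using the pot as the replicate, and report the difference with a confidence interval alongside the total counts.

My report will state that infection was scored by interior colour and that I did not measure nitrogen fixation. I can start cutting this afternoon.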